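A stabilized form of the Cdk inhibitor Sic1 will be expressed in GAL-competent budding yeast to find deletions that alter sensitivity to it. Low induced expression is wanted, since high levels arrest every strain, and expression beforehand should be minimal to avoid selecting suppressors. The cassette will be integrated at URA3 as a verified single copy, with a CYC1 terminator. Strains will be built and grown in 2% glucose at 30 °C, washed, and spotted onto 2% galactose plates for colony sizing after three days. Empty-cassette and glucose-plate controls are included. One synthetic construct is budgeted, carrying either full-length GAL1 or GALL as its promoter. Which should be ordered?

The promoter must keep Sic1 nearly absent during strain construction, then supply enough to slow growth without stopping it. Full-length GAL1 is among the strongest yeast promoters in 2% galactose. GALL is a shortened derivative lacking part of the upstream activating sequence, and it remains galactose-inducible with lower output. Since stabilized Sic1 escapes its normal destruction and is cleared largely by dilution, it accumulates further as division slows. This favours the weaker promoter, even at single copy.

Leakage before induction could reverse that preference if truncation had sacrificed repression. However, GALL remains tightly off in glucose, where Gal4 is scarce and inhibited by Gal80. Growth in 2% glucose throughout construction should therefore give little advantage to suppressors, and the glucose plates would expose any deletion strain already burdened by the cassette.

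The transfer between sugars also deserves consideration. Washing removes nearly all external glucose, and the remainder is diluted into the agar and consumed. Cells arriving from glucose still induce slowly and may divide briefly before Sic1 builds up, but a delay of hours is small against three days of colony growth. It would also affect either promoter. Deletions that simply impair galactose use will be recognizable from their empty-cassette counterparts.

The remaining question is whether GALL gives the right dose. It could prove too weak to affect growth, or still strong enough to inhibit it severely, depending on how completely Sic1 is stabilized. Yet a persistent Cdk inhibitor is unlikely to be harmless at moderate expression, and excess is the known failure here. Choosing GAL1 and reducing galactose would be a poor substitute, because the sugar is also the carbon source, is depleted as colonies grow, and can give mixed induced and uninduced populations at low concentrations.

The construct to order is GALL, used with the protocol as described. It is clearly the better of the two for this purpose, although the exact degree of growth inhibition cannot be predicted from promoter strength alone.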